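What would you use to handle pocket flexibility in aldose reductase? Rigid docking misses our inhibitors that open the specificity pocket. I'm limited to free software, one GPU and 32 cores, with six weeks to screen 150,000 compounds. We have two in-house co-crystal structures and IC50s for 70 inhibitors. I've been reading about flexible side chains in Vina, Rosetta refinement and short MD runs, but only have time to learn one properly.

I would use rigid Vina docking against a small ensemble of crystal structures. The specificity pocket opens through movement around Leu300, including its backbone, and the PDB already contains good examples of both states.

1. In week one, compare your structures with the human sorbinil complex (closed) and the tolrestat and IDD594 complexes (differently open). Prepare them consistently, retaining NADP+ and deprotonating ligand carboxylic acids.
2. In week two, cross-dock the crystal ligands, aiming for RMSDs below 2 Å, then benchmark your 70 inhibitors against charge-matched decoys. Keep the two or three structures that together recover both inhibitor classes.
3. In weeks three and four, screen at exhaustiveness 8 with a roughly 22 to 25 Å box covering both pockets, running one job per core. At one to two minutes per docking, each structure takes three to seven days, but time 1,000 compounds first.
4. Finally, rank each structure separately, redock the top 1 to 2% at exhaustiveness 32, and inspect contacts with Tyr48, His110 and Trp111.

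If your pocket openers still fail, learn Vina's flexible side chains, starting with Leu300 and Phe122, and apply them to a shortlist. Rosetta or MD would only justify the learning time if your inhibitors need a backbone conformation that no crystal structure captures.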